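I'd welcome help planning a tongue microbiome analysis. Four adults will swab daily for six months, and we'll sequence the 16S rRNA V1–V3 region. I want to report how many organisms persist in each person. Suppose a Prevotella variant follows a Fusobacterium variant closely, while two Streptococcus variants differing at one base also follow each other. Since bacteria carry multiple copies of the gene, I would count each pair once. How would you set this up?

Let genome evidence decide each merge. Some variants from different families move in near lockstep on the human tongue, so counting your first pair once would very likely turn two organisms into one.

1. Calculate correlations separately for each adult, on read counts and on proportions. Treat strong pairs as candidates.

2. Classify both members using the Human Oral Microbiome Database.

3. BLAST both against whole genomes of the assigned taxa and close relatives, saving each variant's best full-length match per genome. This step matters most. A collection with a single sequence per species cannot show differences among copies.

4. Keep a pair separate when each member closely matches its own taxon and matches the other's genomes far worse than their internal copies match one another. Copies usually agree at about 99%, so under about 90% is plainly poor. I expect your Prevotella and Fusobacterium to land here. Describe their covariation without attributing a cause.

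5. If a genome contains both Streptococcus variants, plot their read ratio by day. Three copies of one and one of the other would predict about 3:1. If the ratio holds there, begin with a provisional merge. If it wanders beyond counting and technical noise, or either variant is ever plentiful alone, track them individually.

6. If they are found together in no genome, mark them unresolved and give totals for both interpretations. Your volunteer's strain may be unsequenced, and draft assemblies frequently collapse gene copies.

The scientist writes back, "If I do all that, can I be certain the counts are right?"

No. The procedure is workable, but its error rate hasn't been established, and a reference genome cannot prove that two variants share cells in your volunteer. Use it, label the merges provisional, and sequence isolates from that person wherever your conclusion hinges on one close pair.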